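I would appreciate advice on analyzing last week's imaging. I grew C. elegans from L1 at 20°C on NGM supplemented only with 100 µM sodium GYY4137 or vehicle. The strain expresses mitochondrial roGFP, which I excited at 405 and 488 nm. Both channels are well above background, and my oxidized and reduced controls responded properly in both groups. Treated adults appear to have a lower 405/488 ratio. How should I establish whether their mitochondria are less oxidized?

Dismissing this decrease as a GYY4137 artifact would throw away a usable measurement. The concern with that donor arises when it shares a plate with MitoSOX Red. Limited evidence indicates that it can quench the dye there, leaving worms nearly dark whatever their superoxide level. Those experiments need a compatibility check without animals and a staining step separate from treatment.

Your worms make their own reporter, and the agar contains no dye for the donor to spoil. The strong signals and responsive controls also show that the sensor works. You can therefore analyze the images you have in the ordinary way.

Outline the same anatomical region in every animal, subtract background from each raw channel, and divide the 405 nm intensity by the 488 nm intensity. Average the ratios within each independent culture, then estimate the difference between treatments with a confidence interval. A consistently lower ratio supports a more reduced mitochondrial environment. Describe it as a redox change, since roGFP mainly follows glutathione redox state and does not measure superoxide specifically.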